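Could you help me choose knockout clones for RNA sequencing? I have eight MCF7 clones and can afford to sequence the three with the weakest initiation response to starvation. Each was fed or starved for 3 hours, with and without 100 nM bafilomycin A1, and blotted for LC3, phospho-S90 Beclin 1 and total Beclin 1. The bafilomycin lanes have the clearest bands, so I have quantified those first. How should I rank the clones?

Most people would rank them from those clear lanes, but that could send the wrong clones for sequencing. Your bafilomycin treatment induces S90 phosphorylation even in fed cells, so a drug-sensitive clone can look unresponsive to starvation.

Quantify the drug-free lanes instead. Divide phospho-S90 by total Beclin 1, calculate each clone's starved-to-fed ratio, and choose the three that are reproducibly lowest.

Reactive oxygen species probably explain the drug effect, though evidence is slim. You can check whether 5 mM N-acetylcysteine, given 1 hour beforehand, prevents it in separate fed cultures.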